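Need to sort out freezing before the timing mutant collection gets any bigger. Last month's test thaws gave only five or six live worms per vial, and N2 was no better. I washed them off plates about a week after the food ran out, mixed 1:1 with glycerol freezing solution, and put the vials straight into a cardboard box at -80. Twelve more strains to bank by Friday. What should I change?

Freeze from plates that have only just run out of food. Freshly starved L1s and L2s survive best, and after a week you have few of them in good condition. Slow the cooling too, by putting the vials in a closed Styrofoam box or an isopropanol freezing container at -80 overnight before moving them to cardboard.

Today, chunk each strain onto two or three seeded 6 cm plates, using generous chunks for slow growers and poor egg layers. Harvest within about a day of the lawn clearing, when there are lots of L1s and a few eggs. Wash off in S buffer or M9, mix 1:1 with freezing solution containing 30% glycerol (15% final), and fill four or five vials with 1 ml each, mixing as you go because worms settle. If a strain isn't ready by Friday, freeze it a few days late.

Include N2, and test one vial per strain after a few days, thawing quickly and tipping it onto a seeded plate. Expect dozens to hundreds of survivors, and keep each strain growing until its thawed worms have produced progeny. If N2 is still poor, remake the freezing solution.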